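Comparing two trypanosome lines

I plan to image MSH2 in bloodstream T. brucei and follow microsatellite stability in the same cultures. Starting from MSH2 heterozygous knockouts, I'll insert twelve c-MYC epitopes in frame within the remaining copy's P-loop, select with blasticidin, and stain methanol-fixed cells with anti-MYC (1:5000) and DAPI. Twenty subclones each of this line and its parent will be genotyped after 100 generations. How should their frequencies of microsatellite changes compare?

The P-loop, or Walker A motif, is a short, tightly constrained loop that grips the phosphates of ATP. MSH2 needs ATP binding and hydrolysis to turn mismatch recognition into repair. A MYC tag at a terminus is often tolerated, but twelve epitopes add at least 120 residues, and placing them inside this loop will almost certainly destroy its function even with the reading frame intact.

Because the other allele is already deleted, no working MSH2 remains. The parent retains one good copy and should repair most replication slippage, whereas the tagged line will accumulate it throughout the 100 generations. Any anti-MYC staining will show an inactive, possibly misfolded protein whose location cannot be assumed to be native. To image functional MSH2, move the tag to a terminus and confirm that microsatellites stay as stable as in the parent.

As designed, the tagged line should behave like an MSH2 null, with microsatellite length changes in clearly more of its twenty subclones than in the parent's, where you should see few or none.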